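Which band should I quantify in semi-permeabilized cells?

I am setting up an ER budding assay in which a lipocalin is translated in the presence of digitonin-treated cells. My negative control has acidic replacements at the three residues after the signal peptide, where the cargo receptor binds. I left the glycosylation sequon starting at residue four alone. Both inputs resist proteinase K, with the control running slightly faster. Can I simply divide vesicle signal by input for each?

Your acidic patch sits between the cleavage site and the sequon, where it can prevent glycosylation without disturbing cleavage. Co-translational receptor binding need not stop wild type being glycosylated, so your faster control may lack a 2–3 kDa glycan as well as the motif. Your ratio would confound the two.

Make asparagine-to-glutamine versions of both constructs. Glycan loss is indicated if the control comigrates with both and Endo H shifts only wild type. Findings vary between laboratories and between acidic mutants, so test yours. If the glycan is missing, confirm that glycan-free wild type still buds, then compare the glutamine pair.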